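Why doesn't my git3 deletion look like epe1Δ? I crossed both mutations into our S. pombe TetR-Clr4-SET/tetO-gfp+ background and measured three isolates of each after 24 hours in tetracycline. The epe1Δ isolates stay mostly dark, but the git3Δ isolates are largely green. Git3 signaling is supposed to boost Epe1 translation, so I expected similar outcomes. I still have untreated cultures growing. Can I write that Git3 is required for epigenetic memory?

Staying dark after release measures memory only when cells began comparably silenced, and git3Δ seems to impair this reporter before any tetracycline is added. Your green cells may never have been off. The evidence is slim and the mechanism unknown, though other cAMP targets could be involved.

Run those untreated cultures now. Draw the off gate at the 99th percentile of a GFP-negative strain, and compare complete histograms with silenced wild type and an unsilenced control.

If git3Δ is brighter, write "initial silencing is defective, and inheritance remains unresolved." Don't try to fix it by dividing by the starting off fraction. Even the dark cells may carry different chromatin, and a small denominator is unstable. Use that ratio only with matching baselines, comparing doublings as well as hours.

If you see a separate dark peak, consider sorting it before release, checking H3K9 methylation by ChIP, and tracking it with and without drug. Restrict your claims to those cells.

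Your Epe1 reasoning should hold better at the mating-type boundary, where git3Δ increases spreading, but spreading does not demonstrate inheritance.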